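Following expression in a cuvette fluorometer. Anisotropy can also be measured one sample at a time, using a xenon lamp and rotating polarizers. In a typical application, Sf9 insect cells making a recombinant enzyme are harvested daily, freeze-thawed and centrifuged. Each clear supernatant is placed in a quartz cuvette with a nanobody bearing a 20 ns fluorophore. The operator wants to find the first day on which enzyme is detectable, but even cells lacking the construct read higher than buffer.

Most operators would first add an emission filter or recheck the polarizers. Neither helps if the probe really is rotating more slowly. Soluble DNA and RNA survive centrifugation and can retard a long-lifetime probe in a cuvette just as in a microplate. They are the first thing to eliminate, because subtracting a blank leaves the response compressed.

Prepare the cells in EDTA-free buffer containing 5 mM MgCl2. After thawing, incubate with a nuclease active on DNA and RNA, trying 90 minutes at 37 °C for 50 million cells per mL, and then centrifuge. Check by immunoblot that the recombinant enzyme survives in solution, and digest cooler if it does not.

At one fixed cuvette temperature, read a similarly labeled, unrelated nanobody in buffer and in treated and mock-treated extracts. Strengthen the treatment until nothing more is gained. This measures the benefit without proving that viscosity explains it. Only then pursue stray light and nonspecific binding.

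Calibrate with enzyme added to digested, construct-free extract of equal strength, subtracting the unrelated probe throughout. The first positive day is the first to exceed 3.3σ/slope, with σ taken from digested blanks.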